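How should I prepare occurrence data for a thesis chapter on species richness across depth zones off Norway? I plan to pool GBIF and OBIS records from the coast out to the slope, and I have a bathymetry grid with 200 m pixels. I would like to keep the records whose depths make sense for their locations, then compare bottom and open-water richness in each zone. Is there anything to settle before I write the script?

Best answer: Budget for a big loss. In pooled northern European records, about half of those with a depth lie below their pixel's seafloor, although a coarse 500 m contour check rejects very few. Results differ between labs, so take a random sample of yours with depths and count bottom dwellers and other taxa before and after pixel filtering. A large drop in either means more than minor cleaning. Run the contour check, then the pixel check, and report their losses separately. Leave below-seafloor records out of your habitat comparison, but keep them, flagged.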